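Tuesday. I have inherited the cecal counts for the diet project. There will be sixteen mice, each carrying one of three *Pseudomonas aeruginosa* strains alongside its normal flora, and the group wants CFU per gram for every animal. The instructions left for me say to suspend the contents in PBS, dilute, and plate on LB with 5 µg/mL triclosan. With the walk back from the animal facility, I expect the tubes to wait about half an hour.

That wait worries me. After PBS, these bacteria can be alive and still fail to grow on LB-triclosan, so their usual resistance is no guarantee. The undercount depends on strain and seemingly on plate crowding, which means I cannot simply scale it away.

I will keep PBS and pour Vogel–Bonner minimal agar without triclosan, which selects by metabolism. My fallback is LB broth throughout, kept cool and validated for gut contents. Beforehand, I will give each strain the same PBS wait and check that VBM yields as many colonies as plain LB.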